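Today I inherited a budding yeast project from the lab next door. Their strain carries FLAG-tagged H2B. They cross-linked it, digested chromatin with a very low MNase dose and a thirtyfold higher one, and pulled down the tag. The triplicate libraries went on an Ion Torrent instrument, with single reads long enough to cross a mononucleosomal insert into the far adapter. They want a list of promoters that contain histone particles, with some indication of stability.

Above all, I must isolate low-dose inserts under 140 bp and normalize them to their own total. A fragile nucleosome is cut internally even at that dose, so searching for a full-sized peak that later disappears would miss it. Its pieces may belong to a class making up only a few percent of the library, so an all-size profile would also suggest depletion.

Reads that reach the adapter give me true insert lengths, just as pairs would. I will keep those, turn off short-insert filters and check that 140 bp falls just below the mononucleosome peak. After pooling consistent replicates within doses, I will express the short class and the 140–200 bp class separately as counts per million (CPM).

Depth is fragment count × 170 / mappable genome size. I want more than 240 overall and 1.3 for low-dose short inserts, or roughly 17 million and 92,000 fragments for 12 Mb. An absent call will not prove an empty promoter.

Candidates come from the low-dose short track, and ordinary nucleosomes from the longer class with both doses pooled. To exclude ordinary breakdown products, each candidate needs at least five fragments and either no overlap with an ordinary nucleosome or at least fourfold more short than long CPM at low dose.

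Next I confirm fading. With two doses, the slope is log2[(high short CPM + p)/(low short CPM + p)] / log2(30), where p is the median of sample medians. I remove the GC trend with LOESS, span 0.1, then plot score against rank on axes scaled to one. The negative tail is fragile until the smoothed slope first falls below one. A call within 200 bp upstream of a start site puts that promoter on the list.

I have not validated this platform for the purpose, so I will check that low-dose short peaks fill mononucleosomal troughs and high-dose short inserts follow the ordinary array. The pulldown supports histone content, though these averages reveal neither absolute occupancy nor exact particle composition.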